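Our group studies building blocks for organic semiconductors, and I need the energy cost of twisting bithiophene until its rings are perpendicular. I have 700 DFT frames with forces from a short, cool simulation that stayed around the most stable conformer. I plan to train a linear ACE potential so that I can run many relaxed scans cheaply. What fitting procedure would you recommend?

The standard recipe removes the average energy before regression, which unfortunately tells a body-ordered model that loose atoms are as stable as bithiophene. Only the one-body terms survive separation, and you would have set their sum to that average. With no binding well to climb out of, the prediction may slide downward as the rings twist beyond your data.

Start by running single carbon, sulfur and hydrogen atoms with your existing DFT setup, treating the first two as triplets and hydrogen as a doublet. Pin the one-body terms to these values. Your energy target for each frame is its total minus the sum over its free atoms, which should leave several negative eV per atom. Train on those targets and the forces, with centering and the intercept switched off. If your package does the subtraction, give it the totals.

Expect marginally worse test errors, and do not switch back because of them. This choice has little direct testing, so compute a DFT twist profile for comparison. Add perpendicular geometries to the training set if the barrier height needs improving.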